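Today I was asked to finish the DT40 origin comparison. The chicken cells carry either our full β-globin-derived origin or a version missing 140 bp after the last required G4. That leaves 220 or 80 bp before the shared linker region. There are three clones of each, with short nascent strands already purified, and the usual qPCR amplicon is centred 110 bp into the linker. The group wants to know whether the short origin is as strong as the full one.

Sketching the maps shows me a problem. Counting down the G-rich strand from the G4's 3′ end, the usual amplicon is centred at 330 bp in the full origin but 190 bp in the short one. I had thought kilobase strands would make that irrelevant, yet they still form a peak, and shifts below 200 bp can be worth about twofold. I could credit the deletion with strength it never added.

So I will keep the existing pair for the full origin and design an insert-specific one centred 330 − 80 = 250 bp into the linker for the short version, allowing about 20 bp of slack.

Both pairs get calibrated on each line's genomic DNA. I will scale to a strong endogenous origin in the same preparation, correct for copies and check background about 5 kb out.

Support for the twofold figure is sparse, so I want my own profiles. I will run both pairs on all six clones, adding positions until several distances match. Overlap would suggest equal strength. If the short origin's peak has wandered or spread, I will not rank it from one amplicon.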